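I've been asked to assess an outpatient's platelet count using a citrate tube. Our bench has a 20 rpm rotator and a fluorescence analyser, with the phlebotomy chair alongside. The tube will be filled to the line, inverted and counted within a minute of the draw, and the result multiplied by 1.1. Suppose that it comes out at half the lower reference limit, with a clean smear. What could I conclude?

Most people would first ask about dilution by the liquid citrate, but a full tube and the multiplier take care of that.

The setup does resemble one in which blood keeps changing after collection. Such change needs time, during which the original form is steadily used up. In citrate, single platelets gather into clumps, and three hours of gentle rotation removes about 30% of the count, twice the loss at rest. That would make a mildly low result probably normal.

This tube, though, goes from arm to analyser in a minute, so there is no holding period to allow for. Even fresh citrate can read about 10% below EDTA, but that is nowhere near this shortfall. I could conclude that the count is truly low, and report the dilution-corrected value in the ordinary way, adding nothing back for handling.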